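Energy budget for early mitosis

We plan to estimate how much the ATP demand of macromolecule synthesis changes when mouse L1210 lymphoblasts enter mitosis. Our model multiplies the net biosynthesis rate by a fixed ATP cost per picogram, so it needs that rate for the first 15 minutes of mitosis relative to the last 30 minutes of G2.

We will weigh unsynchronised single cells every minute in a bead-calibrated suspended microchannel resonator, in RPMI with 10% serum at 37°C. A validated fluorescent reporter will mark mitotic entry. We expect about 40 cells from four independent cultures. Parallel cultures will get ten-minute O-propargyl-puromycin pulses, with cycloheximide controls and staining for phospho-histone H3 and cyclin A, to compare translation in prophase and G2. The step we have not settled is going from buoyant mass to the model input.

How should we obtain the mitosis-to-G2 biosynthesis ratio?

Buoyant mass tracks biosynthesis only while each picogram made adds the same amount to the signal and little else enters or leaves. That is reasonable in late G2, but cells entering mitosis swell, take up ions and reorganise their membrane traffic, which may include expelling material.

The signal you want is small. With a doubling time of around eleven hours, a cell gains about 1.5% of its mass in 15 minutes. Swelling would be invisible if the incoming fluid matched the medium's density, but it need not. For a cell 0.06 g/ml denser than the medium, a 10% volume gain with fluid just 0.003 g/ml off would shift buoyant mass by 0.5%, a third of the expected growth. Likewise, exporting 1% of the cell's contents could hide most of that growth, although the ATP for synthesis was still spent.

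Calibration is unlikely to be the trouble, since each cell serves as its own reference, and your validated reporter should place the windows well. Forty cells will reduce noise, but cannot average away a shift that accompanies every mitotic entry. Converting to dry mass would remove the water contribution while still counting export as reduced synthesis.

Can we remove the swelling and see what slope remains? That would be more useful than switching to puromycin, which reports translation alone when your model needs net synthesis of everything. Nor would matching puromycin results validate the untreated slope, since translation and solute uptake could rise together.

Mitotic swelling depends on exchanging sodium for protons, which EIPA inhibits. I would weigh cells in either vehicle or EIPA, starting treatment ahead of mitosis, at a dose that volume measurements show prevents swelling without slowing G2 growth. For each cell, normalise both slopes to their windows' mean masses and divide the mitotic rate by the G2 rate. Any excess that disappears with the inhibitor should be reported as associated with swelling and left out of the ATP budget.

Use the inhibited ratio as the model input, stating that it is a net figure which does not correct for export. Your puromycin pulses then supply the essential control, by confirming that the inhibitor leaves prophase translation unchanged. If translation falls too, this comparison cannot separate the two contributions.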